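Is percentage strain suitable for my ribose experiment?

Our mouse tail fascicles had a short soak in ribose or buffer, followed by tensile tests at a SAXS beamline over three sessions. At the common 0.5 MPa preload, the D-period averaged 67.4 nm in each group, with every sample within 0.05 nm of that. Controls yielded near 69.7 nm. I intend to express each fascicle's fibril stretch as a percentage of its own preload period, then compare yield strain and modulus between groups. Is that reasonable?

Best answer: Yes, go ahead. Percentage strain becomes hard to interpret when a treatment changes the starting period, as heavy glycation can. Fibrils that start shorter then show extra strain without having reached a longer period. Your groups both start at 67.4 nm, and even the scatter between samples is tiny beside the 2.3 nm that your controls extend. A difference in strain will therefore reflect a difference in the period reached.

The standard analysis runs as follows.

1. For every frame, compute fibril strain as (D − D₀)/D₀, taking D₀ from that fascicle at 0.5 MPa. Multiply by 100 for a percentage.

2. Locate yield on each tissue stress–strain curve with the same rule, for example a 0.2% strain offset, and read off the fibril strain in the matching frame.

3. Look at the diffraction peak in that frame. Peaks widen once the tissue has yielded and can separate in treated samples as some fibrils relax. If you see two components, fit two Gaussians and report both.

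4. Convert tissue stress to fibril stress by dividing by the fibril area fraction, provided the matrix carries negligible load. The commonly used 0.74 is a rat-tail value, so either measure it for your mice or state it as an assumption.

5. Smooth the curve of fibril stress against fractional fibril strain, and use its steepest slope as the modulus in MPa.

6. Compare yield strain and modulus in a model containing both treatment and session, since stress levels often differ from one batch to another. Report the treatment effects with confidence intervals.

Put the two preload periods in your results so that readers can see that the groups share a reference. You can then present percentage strain and modulus as your main outcomes, just as you intended.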